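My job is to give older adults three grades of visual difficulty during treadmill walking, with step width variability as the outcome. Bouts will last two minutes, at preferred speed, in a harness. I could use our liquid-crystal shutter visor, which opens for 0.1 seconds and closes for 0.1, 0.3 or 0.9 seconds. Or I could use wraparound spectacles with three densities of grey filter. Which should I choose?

The visor has one adjustment, but it moves two quantities. Whenever that happens, the steps needn't form a ladder, because one quantity may make the task harder while the other makes it easier.

Here, longer closures take occlusion from 50% through 75% to 90%, while flicker drops from 5 Hz through 2.5 to 1. If fast flicker is unsettling in itself, my top grade could be no harder than my bottom one. I might then read a flat response as evidence that these walkers hardly use vision.

Strobe goggles timed this way don't give an ordered dose in single-leg stance on a firm floor. Healthy adults' sway levels off by about 50% occlusion, and people with chronic ankle instability may even sway more at the faster setting. The reason is untested, and for older walkers I can only suspect something similar.

I'll take the filters, since they dim without flickering. I'll pilot all three densities against clear lenses, in counterbalanced order, and add eyes-open and eyes-closed standing trials as reference points for a standing check of each filter. I'll call the filters low, medium and high only if step width variability actually rises across them during walking.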